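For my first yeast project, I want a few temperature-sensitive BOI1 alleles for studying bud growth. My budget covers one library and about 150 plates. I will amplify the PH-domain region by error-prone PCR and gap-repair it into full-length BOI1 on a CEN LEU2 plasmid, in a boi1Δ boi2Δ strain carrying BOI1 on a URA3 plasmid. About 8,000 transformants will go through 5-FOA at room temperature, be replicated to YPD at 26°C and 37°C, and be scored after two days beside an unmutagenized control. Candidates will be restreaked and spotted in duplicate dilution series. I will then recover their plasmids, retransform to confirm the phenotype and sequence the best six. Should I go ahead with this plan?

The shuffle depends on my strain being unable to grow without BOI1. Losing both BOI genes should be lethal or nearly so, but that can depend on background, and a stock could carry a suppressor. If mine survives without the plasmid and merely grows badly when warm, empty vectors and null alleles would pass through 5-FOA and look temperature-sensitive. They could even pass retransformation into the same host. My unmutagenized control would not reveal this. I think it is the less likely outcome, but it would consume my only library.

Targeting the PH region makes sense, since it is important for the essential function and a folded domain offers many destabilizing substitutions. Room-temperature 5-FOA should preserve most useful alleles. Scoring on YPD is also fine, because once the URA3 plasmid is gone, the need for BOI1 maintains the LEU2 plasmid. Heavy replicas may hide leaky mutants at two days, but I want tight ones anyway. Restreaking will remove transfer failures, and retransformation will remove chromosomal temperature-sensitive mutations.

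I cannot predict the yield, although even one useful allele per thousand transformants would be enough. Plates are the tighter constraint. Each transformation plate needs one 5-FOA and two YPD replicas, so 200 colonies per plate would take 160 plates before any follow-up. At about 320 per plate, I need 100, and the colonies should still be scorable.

Before committing those plates, I should examine the one step I cannot undo, which is discarding everything that grows at 37°C. Does growth there prove that a mutant grows at every lower temperature? For Boi1 it does not, although nothing in my design would predict this and it only emerged from growing such mutants. Changes in its PH domain can block growth at 35°C while allowing fairly good growth two degrees higher. A heat-induced rise in the lipid that the domain binds is a suggested cause. How often this happens is unknown, but those alleles would look like wild type on my replicas.

I will first shuffle empty vector and wild-type BOI1 through 5-FOA to confirm that my host needs the gene. Then I will screen at about 320 colonies per plate, replicating to 26°C and 35°C. Spotting the hits at 26, 30, 35 and 37°C will show any rebound and set each restrictive temperature before I retransform and sequence.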